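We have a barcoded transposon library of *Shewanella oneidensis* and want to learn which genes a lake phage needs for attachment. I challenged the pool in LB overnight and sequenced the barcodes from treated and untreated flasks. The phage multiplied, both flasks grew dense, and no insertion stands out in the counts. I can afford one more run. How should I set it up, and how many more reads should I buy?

Establish killing before buying reads. If cells display little receptor in LB, sensitive clones survive and receptor knockouts gain almost no advantage.

Grow the parent with and without phage, at one phage per cell, in LB and several defined media for 24 hours. Divide each infected growth curve's area by its control's, and choose a medium with a low ratio and visible clearing. Use it for the library preculture, the challenge and all validation.

Changing medium has a mixed record across labs, so confirm clearing in a pilot flask before committing the library.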